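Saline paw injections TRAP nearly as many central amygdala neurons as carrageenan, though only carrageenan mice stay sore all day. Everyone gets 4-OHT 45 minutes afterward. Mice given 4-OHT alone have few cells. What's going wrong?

You're probably tagging the restraint and needle prick, which both groups share. The CreER they induce lingers, so 45 minutes is too early. Your low 4-OHT-only counts argue against leak.

Give 4-OHT about five hours after the paw injection, when carrageenan soreness is well developed and the saline response should have faded, though you may miss cells active only early. Habituate mice to handling for five days, avoid anesthesia, and leave them undisturbed at home, with no von Frey testing that day.

The best delay for carrageenan is uncertain. To narrow it quickly, compare Fos in wild types at 90 minutes, four hours and six hours, looking for similar early counts that separate later. Then pilot tagging at two and five hours. Choose the delay where saline approaches 4-OHT alone while carrageenan stays high, even if it labels fewer cells.

If tagging still matches, count the capsular and lateral divisions separately by hemisphere, since totals can hide a right-sided pain response. Failing that, try CFA and tag the next day.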